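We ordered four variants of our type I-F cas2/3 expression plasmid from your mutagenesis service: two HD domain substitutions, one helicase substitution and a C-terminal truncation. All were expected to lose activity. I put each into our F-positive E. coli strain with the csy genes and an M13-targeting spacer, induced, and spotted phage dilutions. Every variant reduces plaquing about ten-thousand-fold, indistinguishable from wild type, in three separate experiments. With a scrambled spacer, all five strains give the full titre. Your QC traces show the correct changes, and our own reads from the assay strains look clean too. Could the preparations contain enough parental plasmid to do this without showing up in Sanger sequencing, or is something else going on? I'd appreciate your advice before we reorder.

Please hold off on reordering. The likeliest explanation is that the Csy complex inhibits M13 by binding alone, without Cas2/3, so even a dead variant can look like wild type. Your scrambled control removes both binding and degradation, so it cannot distinguish them.

Parental carryover is very unlikely to explain this. Sanger sequencing can miss a minority below roughly 10 to 20%, but most single transformants from such a preparation would carry only the variant. Even in a mixed lawn, the susceptible majority would still support plaques. The other possibility is a second, functional cas2/3 on the csy construct or in the chromosome, especially if the strain was inherited from earlier type I-F work.

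The deciding experiment is to replace the cas2/3 plasmid with empty vector, keeping the csy genes, targeting spacer, antibiotics and induction the same. Spot it beside your wild-type and scrambled strains. Meanwhile, check the strain records and run a cas2/3 PCR on the empty-vector strain, using the parental plasmid as a positive control.

If protection persists and you find another copy, move to a background without it. If there is none, these plaque counts say nothing about your variants' activity, and lowering Cas2/3 expression won't help. Switch to a transformation assay with a multicopy plasmid carrying the protospacer and PAM well away from its origin and marker. Divide non-target by target colonies per microgram, and compare each variant with wild type and Csy alone. Csy can partly interfere here too, so check that those two controls are clearly separated and credit only the excess to Cas2/3. Targeting a nonessential region of virulent lambda is another option, provided wild type protects and empty vector gives nearly full titre.

If empty vector instead restores the full M13 titre, the activity does come from the variant plasmids. Retest at lower induction, since overexpression can mask partial defects, and get whole-plasmid sequences from the assay strains. Please send us those with your order number if anything differs from the design.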